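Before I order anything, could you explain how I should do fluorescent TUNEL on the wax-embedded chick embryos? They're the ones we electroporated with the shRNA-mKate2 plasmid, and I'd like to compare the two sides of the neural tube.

I'd order a TdT-based TUNEL kit with an Alexa 647 label and DNase I. Avoid red labels such as TMR or Alexa 594, because mKate2 can survive wax processing and could mimic TUNEL signal on the electroporated side. First image a dewaxed, DAPI-only section through Texas Red filters, comparing the two sides, and check for bleed-through into 647. If the electroporated side is clear, you may not need an mKate2 antibody. Otherwise anti-tRFP is the usual choice, as antibodies against DsRed or mCherry may not recognise mKate2.

Cut transverse 5 to 7 µm sections onto charged slides, dewax and rehydrate. Digest with 10 to 20 µg/ml proteinase K for about 10 minutes at room temperature, wash, equilibrate and incubate with TdT mix for an hour at 37°C in a humid box. Complete any detection step and add DAPI. Include DNase-treated and no-TdT controls.

If the TUNEL steps dim mKate2, image it on adjacent DAPI-only sections. If it is weak there too, stain for it, using pH 6 citrate retrieval, a paraffin-validated primary overnight at 4°C and an Alexa 568 or 594 secondary. To see both stains in the same cells, pilot citrate in place of proteinase K, then run TUNEL followed by the antibody.

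Count TUNEL-positive nuclei as a fraction of all nuclei on each side, using about five spaced sections from each of at least five embryos, and compare sides paired by embryo. Include control shRNA embryos, because electroporation itself causes some death on one side. Watch for chick red blood cells, which are nucleated and autofluorescent.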